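A hasty observer might decide that retinal pigment cells ignore red light, because their nitric oxide signal stays level in fuel-free buffer. Provide pyruvate, however, and light raises the signal, possibly through an effect on respiration.

Fly larvae similarly seem indifferent to Erwinia-contaminated yeast on plain agar. On nutrient agar they flee, probably because the bacteria can then afford to produce repellents. In each case, a supposedly neutral background erases a response.

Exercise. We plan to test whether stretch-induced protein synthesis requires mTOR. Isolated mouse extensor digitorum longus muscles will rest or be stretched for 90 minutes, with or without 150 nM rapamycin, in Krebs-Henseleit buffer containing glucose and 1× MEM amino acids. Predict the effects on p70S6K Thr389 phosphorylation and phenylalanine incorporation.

Solution. Extra activity is being requested in a reduced medium, and an undersupplied system may not deliver it, however well it senses the stimulus. The muscle resembles the bacteria, and protein their repellent. Incorporation should respond too weakly, leaving rapamycin little to block and the question unanswered.

The analogy cannot predict the blot, but the behavior is known. Stretch raises phosphorylation in this buffer, and rapamycin should prevent that. Synthesis shows no detectable rise even without the drug, probably through an unidentified nutritional shortfall. Signaling thus cannot certify the bath. Run all four groups in high-glucose DMEM, refreshed every 30 minutes, after verifying that stretch increases incorporation in drug-free muscles.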